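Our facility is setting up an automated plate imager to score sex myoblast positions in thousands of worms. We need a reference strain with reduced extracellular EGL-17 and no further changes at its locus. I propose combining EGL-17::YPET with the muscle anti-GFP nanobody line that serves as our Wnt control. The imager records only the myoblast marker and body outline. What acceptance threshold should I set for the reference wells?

Build the reference by expressing EGL-15(5A), the receptor isoform for EGL-17, in body wall muscle, and validate it by confocal microscopy before setting thresholds. The nanobody can work for Wnt yet miss EGL-17::YPET, and your imager cannot see that failure. Check that ligand collects on muscle only when the receptor is added. Then confirm that correctly positioned myoblasts contain less ligand than equally staged, correctly positioned controls. Base your threshold on this validated strain, expecting only about half its myoblasts to be displaced, because the sink leaves some ligand available.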